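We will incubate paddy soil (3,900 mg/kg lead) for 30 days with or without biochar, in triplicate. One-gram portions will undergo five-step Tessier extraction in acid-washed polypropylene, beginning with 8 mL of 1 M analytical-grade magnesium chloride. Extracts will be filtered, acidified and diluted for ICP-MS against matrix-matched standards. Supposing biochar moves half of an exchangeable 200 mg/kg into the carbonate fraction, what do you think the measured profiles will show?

I picture a lead ion on an exchange site as the magnesium chloride arrives. Magnesium displaces it, and chloride complexes help keep it dissolved. In the control, 200 mg/kg means 200 µg entering 8 mL, or 25 mg/L. With biochar, that becomes 12.5 mg/L. Both are below the level at which lead chloride should precipitate, so I expect the ion to stay dissolved through filtration and acidification.

Could enough foreign lead join it to matter? That extractant contains about 1.6 g of magnesium chloride hexahydrate. Even assuming a pessimistic 1–5 mg/kg of lead in the salt, I get roughly 2–8 µg, against a treatment difference of 100 µg. Acid-washed tubes and filters should add much less. The contribution would also be the same in both treatments and removable by blank subtraction, so it cannot plausibly create or hide this shift.

Next I picture an ion that has moved into a carbonate phase. It should mostly survive the brief, near-neutral salt extraction, then dissolve when pH 5 acetate arrives. Might biochar alkalinity defeat that step and pass the lead to a later fraction? The usual 8 mL of 1 M acetate, adjusted with acetic acid, carries several millimoles of acid, whereas an ordinary biochar dose contributes roughly tenths of a millimole of alkalinity or less. Some readsorption may trim the carbonate gain, but the buffer should hold.

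I therefore expect exchangeable lead to fall from about 200 to 100 mg/kg and carbonate-bound lead to rise by close to 100 mg/kg. The exchangeable share drops from about 5.1% to 2.6%, while the other three fractions and the total remain essentially unchanged, apart from dilution by the added biochar. The exchangeable decline will probably be the clearer change, because the carbonate gain may sit on a much larger starting pool.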